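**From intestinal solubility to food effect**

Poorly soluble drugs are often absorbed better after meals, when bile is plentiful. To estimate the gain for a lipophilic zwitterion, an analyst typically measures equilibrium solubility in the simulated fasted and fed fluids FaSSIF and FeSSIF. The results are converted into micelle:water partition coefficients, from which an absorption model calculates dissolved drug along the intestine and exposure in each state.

These fluids omit fatty acids, and more lipid does not always dissolve more drug. Oleic acid may reduce fasted solubility by around half, while lowering or raising fed solubility according to pH. Standard coefficients can consequently make fasted exposure too high and the food effect too small. Measure matched fasted and fed fluids with and without oleic acid and cholesterol. Fit one coefficient set to the standard pair and another to the supplemented pair, because pooling conceals their difference. As generality is unproven, simulate with both and judge them against fasted clinical exposure.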